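A short tail fused to a protein can fold back and cover its pairing surface. Give that tail a mutation that prevents normal pairing, and it may still inhibit completely, probably because tethering keeps it so concentrated. The general point to learn is that abundance can compensate for lost potency.

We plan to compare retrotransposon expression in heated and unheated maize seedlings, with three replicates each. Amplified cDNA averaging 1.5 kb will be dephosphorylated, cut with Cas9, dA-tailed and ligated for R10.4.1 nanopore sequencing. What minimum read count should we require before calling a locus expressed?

Any threshold depends on depth, and depth here depends on a very common molecule staying unreactive after one small change. Large numbers can turn its remaining reactivity into a major effect.

| Role | Protein experiment | Maize library |
|---|---|---|
| Presumed inert | Mutant tail | Dephosphorylated ends |
| Probable remainder | Weak binding | Ligation at 3′ hydroxyls |
| Magnifier | Tethering | Many short molecules |
| False conclusion | The block is an artifact | Poorly sampled loci are silent |

With human cDNA on R9.4.1 cells, dephosphorylation alone leaves more than half the pores in the adapter state. Maize cDNA has just as many ends, but the effect on newer chemistry is untested.

**What to do.** Pilot the preparation with and without 3′ blocking. To block, give 2 µg of cDNA 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, ahead of the phosphatase. In both versions, digest Cas9 after cutting, which gives about fourfold more data on the older cells. If the problem carries over, blocking should nearly erase adapter occupancy. Set the threshold from the depth and replicate agreement of the better preparation.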